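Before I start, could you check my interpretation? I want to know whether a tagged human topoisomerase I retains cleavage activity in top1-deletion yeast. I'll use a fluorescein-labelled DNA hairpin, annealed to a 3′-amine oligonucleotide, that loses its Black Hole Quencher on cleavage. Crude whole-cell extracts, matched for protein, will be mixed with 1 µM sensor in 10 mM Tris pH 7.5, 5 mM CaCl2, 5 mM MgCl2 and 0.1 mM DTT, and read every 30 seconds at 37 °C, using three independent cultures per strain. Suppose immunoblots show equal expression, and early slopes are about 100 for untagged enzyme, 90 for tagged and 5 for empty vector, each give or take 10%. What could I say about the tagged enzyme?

I first ask what this kind of sensor needs. Its chemistry is simplest with purified topoisomerase I, where only one protein can separate the quencher from the fluorescein. It relies on the DNA otherwise staying intact and folded, and on the enzyme working in the chosen buffer. Human topoisomerase I needs no ATP and works well at pH 7.5 and 37 °C with these divalent ions, whichever host made it. The uncertain part is the crude yeast extract.

That extract contains nucleases, which magnesium and calcium can support, along with proteins that might open the hairpin. Either could raise fluorescence. But the empty-vector extract contains those same activities and gives a slope of only 5. To explain a slope of 90, expressing the tagged protein would have to raise this background about eighteenfold, and I see no plausible reason for that. Even a doubled background would barely alter the conclusion. The deletion also removes any contribution from yeast Top1.

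I also wonder whether the assay could hide a defect by running at its ceiling. That would require the sensor to be substantially consumed before the slopes were taken. With 1 µM substrate and readings every 30 seconds, this seems unlikely and would be apparent as early curvature. Matched protein and equal immunoblot signals also make it unlikely that extra enzyme is compensating for poor activity.

Subtracting background gives 85 for tagged and 95 for untagged enzyme, a ratio of about 0.9, with a rough uncertainty of 0.13. I would say the tagged enzyme retains cleavage activity comparable to the untagged enzyme in yeast extracts. The small difference is within the scatter, so the data neither demonstrate a 10% loss nor exclude a modest one. The claim applies to cleavage of this substrate, which is what you set out to test.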